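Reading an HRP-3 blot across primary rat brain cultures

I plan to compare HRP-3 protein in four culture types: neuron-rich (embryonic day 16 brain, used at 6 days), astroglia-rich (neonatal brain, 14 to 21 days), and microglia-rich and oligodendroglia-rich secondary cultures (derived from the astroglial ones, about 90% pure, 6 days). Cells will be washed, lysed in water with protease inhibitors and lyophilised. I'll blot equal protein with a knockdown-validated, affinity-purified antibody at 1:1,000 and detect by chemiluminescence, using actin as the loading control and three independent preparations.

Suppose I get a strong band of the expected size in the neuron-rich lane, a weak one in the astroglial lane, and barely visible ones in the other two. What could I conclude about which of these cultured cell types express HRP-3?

The first thing I'd ask is whether the weak astroglial band could come from neurons carried over from the brain tissue. If that band were a tenth as strong as the neuronal one, neurons would have to supply roughly a tenth of the culture's protein to explain it. Neonatal neurons survive dissociation and standard astroglial culture conditions poorly, and after two to three weeks of medium changes and glial proliferation, any survivors should contribute far less than that. They are even less likely to persist into the secondary cultures, so I wouldn't attribute the glial signals to neurons.

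The impurity of the secondary cultures matters more for the faintest bands. About 10% of their cells are of other types, probably including astrocytes, which can contain more protein per cell than microglia or oligodendroglia. A band roughly a tenth as strong as the astroglial one could therefore come from those cells. This limits what you can say about trace expression, but it leaves the overall ranking intact.

Actin content also varies between cell types, so normalising to it could shift the ratios, perhaps by roughly twofold. With equal protein loaded, that would not explain the difference between a strong band and a barely visible one, and your knockdown validation gives good reason to trust the band's identity.

You could conclude that, among these cultures, HRP-3 is expressed predominantly by neurons, with a low level most likely present in astroglia. The microglia-rich and oligodendroglia-rich cultures contain little, and their faint bands establish neither expression nor absence in those cell types. I'd report this as relative abundance per unit protein at these culture ages. Co-staining for HRP-3 and cell markers would only be needed if you wanted to assign those trace signals to particular cells.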